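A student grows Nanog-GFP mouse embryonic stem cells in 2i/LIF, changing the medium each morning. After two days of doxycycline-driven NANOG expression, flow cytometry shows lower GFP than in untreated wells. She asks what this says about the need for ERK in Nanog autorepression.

Daily feeding leaves time for ERK to recover. With CHIR99021 present, phosphorylated ERK returns after about 8 hours despite PD0325901, even without doxycycline. Her endpoint therefore includes roughly 2 × (24 − 8) = 32 hours of possible signalling and cannot establish independence.

Removing CHIR99021 should close that window. She should adapt cells to serum/LIF with 1 µM PD0325901 alone and compare 1 − (induced GFP/uninduced GFP) between media. Losing repression there, despite good induction, indicates dependence. Reports vary, so she should blot phosphorylated ERK in both media across both days.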